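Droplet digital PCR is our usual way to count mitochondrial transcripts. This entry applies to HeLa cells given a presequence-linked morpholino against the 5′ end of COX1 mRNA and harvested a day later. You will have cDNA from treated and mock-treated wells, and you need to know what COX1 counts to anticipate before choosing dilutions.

1. Prepare several dilutions, because COX1 mRNA can fall quickly and steeply in cells, although morpholinos cannot cleave it. Isolated mitochondria show no such fall.
2. Include an internal-site morpholino, which should preserve translation and mRNA, to control for binding.
3. Verify silencing by labeling new mitochondrial proteins under emetine, since counts cannot establish it.
4. Measure every target in your own cells, because transcripts respond differently. Impaired translation is only the proposed cause: for unknown reasons, ribosome inhibitors lower, raise or spare COX1 mRNA in different labs.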